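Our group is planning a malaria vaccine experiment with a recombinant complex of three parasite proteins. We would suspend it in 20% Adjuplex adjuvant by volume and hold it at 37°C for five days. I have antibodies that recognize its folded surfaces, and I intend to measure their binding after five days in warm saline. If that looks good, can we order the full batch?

Incubate the complex in the Adjuplex mixture itself, beside saline, and compare native gels and each antibody's binding at mixing and on days 1, 3 and 7. Saline alone can mislead: BG505 HIV envelope trimer lasts a week in it at 37°C, yet loses detectable apex and receptor-site binding within three days in 20% Adjuplex. Your complex may or may not share that weakness. If it fades, first try glutaraldehyde cross-linking, which protects BG505 but can cost some binding, and retest. Order once a formulation keeps both band and binding.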